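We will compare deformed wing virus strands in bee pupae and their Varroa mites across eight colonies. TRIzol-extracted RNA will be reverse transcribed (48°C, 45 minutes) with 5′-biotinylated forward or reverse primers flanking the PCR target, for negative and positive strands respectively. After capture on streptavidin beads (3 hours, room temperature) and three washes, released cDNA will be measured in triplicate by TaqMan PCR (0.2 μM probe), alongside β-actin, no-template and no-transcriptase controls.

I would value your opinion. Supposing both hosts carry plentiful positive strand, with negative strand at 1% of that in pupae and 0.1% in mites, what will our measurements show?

I first wonder whether the two primers could differ enough in efficiency to hide the negative strand. Both cDNAs are read by the same TaqMan assay, so any bias arises in copying and capture, where I would expect a few-fold at most. If positive strand appears at, say, cycle 18, a 0.1% species appears near cycle 28. Losing it would take a further deficit of several hundredfold, which is unlikely.

Next I ask what ordinary reverse transcription relies on. It suits messenger RNA with little opposite strand, where it hardly matters what primes the copy. Here, structured viral RNA in up to thousandfold excess can prime itself or be primed by RNA fragments. Biotin capture addresses this, because those products are unlabelled. Some could still stick to the beads or pair with the biotinylated forward primer, but that requires two unintended events in succession. As a rough illustration, 1% false priming followed by 1% recovery gives a background of 0.01%. Ten times that would matter for mites but barely affect pupae. The no-transcriptase control cannot see this, so I would run a pure positive-strand transcript through the negative-strand assay.

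Reading negative strand as replication also assumes that the RNA was made in the animal sampled. That holds for pupae, but mites contain ingested bee tissue. If a tenth of their viral RNA retained the pupal strand ratio, it would supply the whole 0.1%. This limits the interpretation without changing the measurement.

I therefore expect strong positive-strand signals and detectable negative strand in both hosts, roughly 6 to 7 cycles later in pupae and 10 cycles later in mites, with blank no-template and no-transcriptase controls. Primer bias may shift both gaps, but should preserve the roughly tenfold difference between hosts. The mite signal alone would not establish replication in Varroa.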